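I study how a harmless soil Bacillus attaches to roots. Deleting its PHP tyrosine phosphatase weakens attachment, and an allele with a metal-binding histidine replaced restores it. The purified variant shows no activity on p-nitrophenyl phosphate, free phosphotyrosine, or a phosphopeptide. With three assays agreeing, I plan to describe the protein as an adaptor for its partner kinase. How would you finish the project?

PHP histidine mutants can fail on all three artificial substrates yet dephosphorylate their partner kinase about as well as wild type at an endpoint. The evidence is narrow, so check yours directly.

Make a motif III catalytic arginine-to-alanine mutant too. Incubate each with phosphorylated kinase for two hours under conditions where wild type works, then immunoblot. Phosphotyrosine per total kinase should remain at the no-enzyme level before you call either inactive. Repeat the attachment assay with a stable mutant that passes. Propose an adaptor only if attachment returns while the kinase stays hyperphosphorylated.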